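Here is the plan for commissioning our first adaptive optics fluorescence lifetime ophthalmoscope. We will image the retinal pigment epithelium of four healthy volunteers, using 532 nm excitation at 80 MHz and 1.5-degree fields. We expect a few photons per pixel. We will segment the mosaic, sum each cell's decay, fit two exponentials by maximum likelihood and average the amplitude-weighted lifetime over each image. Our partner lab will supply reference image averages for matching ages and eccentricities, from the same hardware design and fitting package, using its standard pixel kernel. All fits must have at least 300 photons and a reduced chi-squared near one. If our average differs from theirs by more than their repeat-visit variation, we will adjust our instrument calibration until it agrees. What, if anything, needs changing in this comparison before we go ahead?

Do the same hardware and software guarantee the same measurement? Only until the photons are pooled. You sum over a cell, whereas your partner sums over a kernel, so the fitter may receive very different decays. For illustration, at three photons per pixel, a 200-pixel cell gives 3 × 200 = 600 photons, while an 11 by 11 kernel gives 3 × 121 = 363.

Does maximum likelihood make that irrelevant? No, it handles Poisson noise correctly but can still be biased at finite counts. A few hundred photons constrain two exponentials poorly, and the amplitude-weighted lifetime is sensitive to the uncertain short component. Identical tissue could therefore give different answers under the two schemes.

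Can I rely on the quality criteria or the averaging? The 300-photon floor does not equalize counts, and quite different parameters can all give a chi-squared near one. Averaging many fits reduces scatter but preserves bias.

Are the same photons being included? Not necessarily. Kernels straddle cell borders and dim centres, while segmentation weights those regions differently, potentially changing the share of background in each decay.

Would a remaining difference then point to the instrument? I cannot assume so. Matching age and eccentricity removes two sources of variation, but your four volunteers are still different people from theirs. Repeat-visit variation omits between-person differences, so a sound instrument could fail.

What would adjusting the calibration do? It could build an analysis artefact or a biological difference into every later measurement.

So what would I change? I would process your raw data with the partner's exact kernel and fit settings, at matched photons per fit, and judge agreement using between-person uncertainty in both groups. I expect the cell and kernel averages to differ systematically, with moderate confidence, though I cannot predict the size or direction, and results on such an offset are mixed across labs. My one precaution is to alter calibration only when the measured instrument response or a dye of known lifetime independently shows a fault.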